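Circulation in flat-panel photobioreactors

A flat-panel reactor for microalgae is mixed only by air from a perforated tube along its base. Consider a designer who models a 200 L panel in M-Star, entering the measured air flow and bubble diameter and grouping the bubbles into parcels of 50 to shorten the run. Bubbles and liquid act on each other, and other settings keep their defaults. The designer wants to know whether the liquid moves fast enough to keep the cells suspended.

Most designers would first check kLa and, finding it plausible, trust the velocities. That check can pass with about half the circulation missing. A parcel of N bubbles pushes on the liquid with N^n times one bubble's force, where n is the third-law coupling exponent. M-Star has used 0.5 by default, so 50 bubbles push like seven. The slower liquid retains bubbles longer, which sustains interfacial area and leaves kLa nearly unchanged.

Look up the exponent in your version and set it to 1 to reproduce individual tracking. Smaller parcels are a poor substitute, since even ten bubbles per parcel should lose about a third of the velocity at 0.5.

Next, choose the smallest affordable parcel. Compare time-averaged velocity, gas holdup and kLa separately with an N = 1 run, using a smaller panel if necessary, and then validate against measured circulation and holdup.

In industrial vessels, full coupling can concentrate too much force in single cells. On scaling up, watch for an unstable free surface and local gas fractions above one.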